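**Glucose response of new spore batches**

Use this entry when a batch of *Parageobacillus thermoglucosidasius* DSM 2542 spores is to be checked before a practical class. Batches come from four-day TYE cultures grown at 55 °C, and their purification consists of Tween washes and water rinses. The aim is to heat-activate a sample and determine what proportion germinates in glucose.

1. Use the batch as supplied. Heating suppresses sugar germination after ethanol purification, but these spores see only Tween and water, which cause no such block.
2. Heat at 100 °C for 30 min to activate them, then ice for 15 min.
3. Trigger germination with 100 mM glucose in 25 mM HEPES, pH 7.4, at OD600 0.4–0.6 for 4 h at 55 °C.
4. Count 100–150 spores by phase contrast. Germinated spores lose their brightness, so record the proportion that are dark or grey.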